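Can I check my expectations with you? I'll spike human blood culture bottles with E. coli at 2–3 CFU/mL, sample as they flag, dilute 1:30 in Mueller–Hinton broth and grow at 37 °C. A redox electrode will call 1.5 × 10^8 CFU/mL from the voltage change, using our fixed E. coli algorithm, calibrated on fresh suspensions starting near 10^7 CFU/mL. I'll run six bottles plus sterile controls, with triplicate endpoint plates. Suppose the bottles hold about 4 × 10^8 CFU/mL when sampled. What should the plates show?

I'll follow one E. coli cell through this. It has been dividing for hours in warm, rich medium when its population's carbon dioxide triggers the flag. At 4 × 10^8 CFU/mL, it is still growing or just beginning to slow. Dilution gives it fresh nutrients at about 1.3 × 10^7 CFU/mL, very near the calibration's starting density.

Could it have entered stationary phase while waiting? Hours in a flagged bottle could raise the inoculum several-fold and change its metabolism, shifting the relation between voltage and cell number. But these bottles are sampled as they flag, and their density is specified, so that wait doesn't occur. A few minutes of cooling and transfer should cause only a short lag, during which both growth and the voltage change slow.

The cell also brings some blood along, and haemoglobin can buffer the oxygen it consumes. Assuming the bottle is roughly one-fifth blood, the diluted culture contains under 1%. I would expect at most a modest offset, since even a twofold error requires the call to shift by a whole doubling. The cell then has about three and a half doublings to adjust to the broth, so it should be growing much like the calibration cells when measured.

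I expect the plates to show about 1.5 × 10^8 CFU/mL, roughly 1–2 × 10^8, after something like one and a half to two hours, provided they are plated promptly at the call. Sterile controls should neither trigger nor grow colonies.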